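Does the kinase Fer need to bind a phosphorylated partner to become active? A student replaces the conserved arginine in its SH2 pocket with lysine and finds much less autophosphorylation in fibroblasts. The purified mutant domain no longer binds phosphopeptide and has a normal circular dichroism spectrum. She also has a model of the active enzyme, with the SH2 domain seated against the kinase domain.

The usual inference is that a folded, nonbinding, inactive mutant proves a need for binding, but this assumes that the mutation changed nothing else.

Suppose activity depends on ligand occupancy, L, and the condition of the interdomain contact, C. The experiment compares A(L, C) with A(0, C′). That difference isolates binding only if the substitution itself spares the contact. Circular dichroism averages over the domain and cannot establish this.

We therefore need a local probe, with L set to zero in both proteins. Each backbone amide resonates according to its surroundings, so record assigned, ligand-free ¹H-¹⁵N HSQC spectra of both SH2 domains under identical conditions. Missing ligand cannot explain any difference between them.

Nitrogen shifts span a wider range, so scale them: Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Barely moving peaks define the background. Map vanished peaks and shifts about two standard deviations above background onto the active model.

Changes confined to the pocket support the original inference. Changes reaching the contact leave two possible causes, although they do not prove damage, since amides also sense altered charge. In that case, test whether phosphopeptide stimulates purified wild-type Fer.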